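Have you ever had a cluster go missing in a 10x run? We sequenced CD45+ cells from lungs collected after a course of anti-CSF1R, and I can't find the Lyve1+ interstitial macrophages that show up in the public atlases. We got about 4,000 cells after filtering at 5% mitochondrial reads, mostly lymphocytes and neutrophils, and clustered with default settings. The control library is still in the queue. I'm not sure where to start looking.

My best bet is that the antibody depleted them, and that you sampled too few cells to see any survivors. Lung interstitial macrophages depend on CSF1R, whereas alveolar macrophages rely mainly on GM-CSF. You will need the control to confirm this, but I would work through the possibilities in this order.

1. Look for evidence of depletion. Plot C1qa, C1qb, Mafb, Folr2, Cd163 and Pf4 together, since Lyve1 often drops out and Mrc1 also marks alveolar macrophages. Losing interstitial cells while retaining Ear2+ Chil3+ alveolar cells would fit a treatment effect.

2. Consider the numbers. If the subset makes up 0.5 to 1% of CD45+ cells, you would expect only 20 to 40 even without treatment. Next time, enrich for CD64+ Siglec-F-negative cells and aim for 8,000 to 10,000 cells, with hashtagged treated and control mice in the same run.

3. Check whether clustering hid them. Subset the myeloid cells, recalculate variable genes and principal components, and try resolutions of 1 to 2. Mapping to an atlas can identify cells too few to form a cluster.

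4. Relax the filter. A 5% mitochondrial cutoff can remove real macrophages, so try 10 to 15% and inspect the rescued cells. Also check any upper gene count limit, since macrophages are rich in RNA.

5. Review the digestion. If alveolar macrophages are scarce too, suspect poor recovery. Try 1 mg/mL collagenase IV with 50 to 100 µg/mL DNase I for 30 to 45 minutes at 37 °C, and keep the scatter gate wide enough for large cells.

Start with the marker plot and relaxed filter, which take an afternoon, then process the control identically. Finding the cells only in the control supports depletion, while absence from both points to preparation or sampling. If it stays unclear, count them by flow cytometry or stain sections for LYVE1 with CD68, since lung endothelial cells also express LYVE1.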